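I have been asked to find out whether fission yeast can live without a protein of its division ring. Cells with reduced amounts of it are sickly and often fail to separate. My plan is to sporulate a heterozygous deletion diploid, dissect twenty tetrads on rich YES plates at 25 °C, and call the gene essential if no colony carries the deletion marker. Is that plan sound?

Not quite, because I would only learn whether the spores die on YES. In W303 budding yeast, spores lacking the cytokinesis gene HOF1 can all die on rich medium while most grow on synthetic medium. That may not carry over to fission yeast, but checking is cheap. I'll put ten tetrads on YES and ten on supplemented synthetic glucose medium, allow up to a week at 25 °C, genotype survivors, and compare mutant numbers and sizes with their wild-type sisters. If both fail, I'll try cooler plates, then a covering plasmid or conditional allele. Otherwise I'll keep the mutant on the better medium, choosing YES in a tie.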